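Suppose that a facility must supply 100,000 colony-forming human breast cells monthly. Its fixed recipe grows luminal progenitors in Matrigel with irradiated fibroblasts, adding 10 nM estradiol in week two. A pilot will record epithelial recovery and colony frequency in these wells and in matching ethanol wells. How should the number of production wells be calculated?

Both arms include a biologically active support. Such a background can raise the control and make a treatment seem weak. Here fibroblasts can increase progenitor frequency themselves, probably obscuring estradiol's contribution, which is why hormone tests are better done on dense progenitors alone.

That error, however, affects the comparison between arms, and the facility needs only the output of one. A colony-forming cell counts towards the order whichever ingredient produced it.

Keep the feeders and calculate as usual. Multiply epithelial cells recovered per estradiol well by their colony frequency, divide 100,000 by the product, and round up. Laboratories get differing results from these cultures, so take both figures from the facility's own pilot.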